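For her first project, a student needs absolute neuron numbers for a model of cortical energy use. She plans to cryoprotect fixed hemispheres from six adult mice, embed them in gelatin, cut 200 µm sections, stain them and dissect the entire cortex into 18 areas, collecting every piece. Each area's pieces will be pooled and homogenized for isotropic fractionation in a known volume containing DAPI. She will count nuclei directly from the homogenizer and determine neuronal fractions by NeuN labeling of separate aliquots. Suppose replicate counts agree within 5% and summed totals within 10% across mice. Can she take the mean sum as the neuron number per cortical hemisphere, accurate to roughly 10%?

We get neuron number by multiplying nuclear concentration, suspension volume and the NeuN-positive fraction. For that to be accurate, nearly every nucleus must survive processing, enter suspension and be classified correctly. Replicate counts test sampling of the suspension, and agreement across mice tests consistency. If every sample lost a quarter of its nuclei, both could look just as good.

Some losses we can set aside. She collects every piece, so errors at boundaries between areas cancel in the sum. Counting directly from the homogenizer avoids losses during transfer and centrifugation, and shrinkage does not change a total count. Sectioning cuts some nuclei, but with diameters near 10 µm in 200 µm sections, only about 5% are affected, which cannot alone produce a large error.

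Release of the nuclei is less secure. She is grinding tissue that has been embedded, sectioned and stained, in 18 small portions. Adhering gelatin, particularly if hardened with fixative, could hold tissue in fragments that settle or cannot be counted. Grinding longer to disperse them could rupture nuclei already freed. Either loss would recur in every mouse and leave a suspension that gives beautifully repeatable counts. The same processing could also weaken NeuN labeling, lowering the neuronal fraction as well. We cannot tell the size of these effects from her data, and any shortfall would pass directly into the model's neuron-dependent energy estimate.

So she cannot yet claim 10% accuracy, because a consistent undercount remains a real risk. We would have her first compare paired hemispheres from a few mice, processing one as planned and dissecting the other cortex whole, to the same boundaries, for direct fractionation. Comparing both total nuclei and NeuN fractions would show whether her extra processing needs a correction. Even with agreement, the model should allow for the uncertainty of fractionation itself.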